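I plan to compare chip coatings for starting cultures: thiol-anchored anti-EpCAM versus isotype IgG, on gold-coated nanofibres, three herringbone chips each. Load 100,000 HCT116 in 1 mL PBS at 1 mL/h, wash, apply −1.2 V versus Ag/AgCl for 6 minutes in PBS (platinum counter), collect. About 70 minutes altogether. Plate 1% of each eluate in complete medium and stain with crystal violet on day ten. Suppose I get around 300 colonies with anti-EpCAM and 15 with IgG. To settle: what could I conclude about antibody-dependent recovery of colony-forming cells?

Start with what each plate represents. One percent of the eluate corresponds to 1,000 loaded cells, so 300 colonies means about 30 colony-forming units recovered per 100 cells loaded, against 1.5 with IgG.

The obvious worry is injury during processing. Flow at 1 mL/h is gentle in a typical herringbone chip, and HCT116 generally tolerate 70 minutes in PBS, but −1.2 V can raise the local pH and reduce oxygen to peroxide. Some cells may well be lost. Your readout already includes that loss, though, because each colony comes from a cell that survived and divided repeatedly. To create the contrast from equal capture, damage would have to leave survival twentyfold lower on the IgG chips, which is implausible with the same anchoring, buffer and voltage.

Clumping could also distort the counts, since an aggregate gives only one colony. However, both coatings receive the same suspension, and any extra aggregation on the more crowded anti-EpCAM surface would tend to shrink the difference. It is only a reason to report colony-forming units rather than individual cells.

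With those counts consistent across chips, you could conclude that anti-EpCAM recovers about twenty times as many colony-forming HCT116 as isotype IgG, roughly 30,000 versus 1,500 units per chip, and that the recovered cells can start cultures. The 30% is an overall yield combining capture, release, survival and plating efficiency. It doesn't measure those steps separately or show that the cells are entirely unharmed, but your conclusion about antibody-dependent recovery needs neither.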